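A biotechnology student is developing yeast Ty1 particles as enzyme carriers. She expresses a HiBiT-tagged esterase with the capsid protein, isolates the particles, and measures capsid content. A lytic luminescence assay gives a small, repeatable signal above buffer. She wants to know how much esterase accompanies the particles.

**Most people would simply subtract buffer. What could that miss?**

Particles themselves may contribute signal. Untagged MMLV/VSV-G particles can, although Ty1 needs its own test.

**What should she measure instead?**

She should assay three independent, identically isolated preparations containing untagged esterase beside her sample. Using linear, buffer-corrected readings, she calculates tagged signal − untagged signal × (tagged capsid input/untagged capsid input).

**When can she report an amount?**

The difference must exceed three standard deviations of the untagged preparations at equivalent input. Failing that, esterase is undetected above particle background.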